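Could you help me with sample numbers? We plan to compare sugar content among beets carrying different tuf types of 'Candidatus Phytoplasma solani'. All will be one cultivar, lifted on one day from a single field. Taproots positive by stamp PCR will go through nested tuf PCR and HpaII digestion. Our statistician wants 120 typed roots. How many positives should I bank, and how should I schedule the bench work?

Differences in variety or harvest date would be most people's worry, but you have held both constant.

Your calculation, though, treats a detected case as a classified one. When group membership comes from a further assay, every failure of that assay reduces the sample, and any groups that it cannot tell apart get averaged together. Collecting more makes up the numbers but leaves the groups mixed.

With your protocol, 120 infected roots might yield fewer than 70 types. Your tuf-b group could also consist largely of tuf-d, which HpaII does not distinguish from it, so a real difference in sugar content could vanish into one mean.

The standard tuf primers can fail on almost half of stamp-positive taproots, and nobody has established why. Schedule a second block of PCR for all blank or very faint samples, ahead of any repeats or fresh extractions. Return to the original DNA, using fusAF1/tufBR1 first and fusAF2/tufBR1 for the semi-nested round. Allow a day beforehand for an annealing gradient on a known positive if you have no cycling conditions. With both systems you can hope to type over nine in ten, so bank about 135 positives, and check recovery in the first batch because your region may differ. Then book two separate digests per product, HpaII at 37°C and TaiI at 65°C, so that tuf-d enters the analysis as its own group.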